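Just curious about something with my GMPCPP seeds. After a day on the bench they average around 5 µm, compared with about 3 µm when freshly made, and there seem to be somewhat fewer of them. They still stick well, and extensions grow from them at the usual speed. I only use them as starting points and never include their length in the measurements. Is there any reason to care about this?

No, not for the way you use them. GMPCPP seeds commonly get longer and fewer at room temperature, because they join end to end and because tubulin released as short seeds slowly disappear can add to the survivors. Yours stick well and support the usual growth speed, and their length never enters your measurements, so carry on.

If the fields get a little sparse, just flow in slightly more. Should you ever want the same density every day, snap-freeze single-use aliquots of fresh seeds in liquid nitrogen and thaw them quickly at 37 °C. Keep the working tube at room temperature, since they depolymerise on ice.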